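A function that has supposedly been disabled may carry on where nobody has checked. In mycobacteria, altering a protein's secretion signal can clear it from the culture fluid while leaving plenty in a detergent extract of the cell surface. The reason is unknown, but using that mutant as a blank makes real signal seem spurious. We ask users to look for similar assumed zeros in their bookings, such as this one.

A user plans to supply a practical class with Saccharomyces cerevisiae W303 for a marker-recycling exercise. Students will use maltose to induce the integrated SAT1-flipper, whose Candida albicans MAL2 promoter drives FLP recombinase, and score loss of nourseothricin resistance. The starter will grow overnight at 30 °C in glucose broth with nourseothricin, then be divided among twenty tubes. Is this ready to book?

The assumed zero is the uninduced starter. Like the secretion mutant, it is expected to do nothing, though the two share no known mechanism. This promoter leaks on glucose in S. cerevisiae, so cells probably shed their resistance well before the lesson, and the class may run short of material.

We would amend the booking. Yeast carrying this cassette grows poorly in nourseothricin broth, so propagate it on YPD agar with 10 or 75 µg/mL nourseothricin, where it does grow. Use a dose that suppresses the parent strain. Prepare fresh patches one to two days ahead, and scrape them just before class. Have students plate equal volumes on selective and plain YPD to measure starting retention before transferring cells to drug-free YP-maltose.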